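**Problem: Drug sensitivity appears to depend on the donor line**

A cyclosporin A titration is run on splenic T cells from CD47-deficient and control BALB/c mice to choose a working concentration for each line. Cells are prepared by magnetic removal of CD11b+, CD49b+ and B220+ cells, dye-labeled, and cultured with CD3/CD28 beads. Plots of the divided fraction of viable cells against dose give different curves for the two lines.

Reporting these curves as T-cell drug sensitivity could mistake a difference in cell mixture for a drug effect.

**Possible cause:** Immature NK cells lacking the three targeted markers stay in the preparation. CD47 loss increases both their number and their division in stimulated cultures, where they probably use IL-2 from T cells. The evidence is limited and comes from C57BL/6 mice, so check your own strain.

**Remedy:**

1. Stain fresh, Fc-blocked isolates from both lines for viability, CD3, CD4, CD8, NKp46 and CD122. The last two replace NK1.1, which does not work in BALB/c. CD49b would miss these cells.
2. Using whole spleen as a gating reference, measure CD3−CD4−CD8− cells bearing NK markers as a share of live singlets.
3. Set each well's input to the intended T-cell count divided by the CD3+ fraction.
4. Restain at harvest and fit the curves using NKp46-negative CD4+ and CD8+ cells. Do not exclude CD122+ cells, since activated T cells express it.
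5. If the curves still differ, confirm with CD4+ and CD8+ cells sorted identically from both lines.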